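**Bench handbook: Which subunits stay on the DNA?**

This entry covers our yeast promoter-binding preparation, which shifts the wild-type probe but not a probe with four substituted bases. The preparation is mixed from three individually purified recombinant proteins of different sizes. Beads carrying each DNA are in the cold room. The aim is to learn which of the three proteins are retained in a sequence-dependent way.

Use an ordinary parallel pull-down. When an unknown factor is sought in an extract, hundreds of sticky proteins can hide it, and it helps to preclear each half on one bead type before moving its supernatant to the other. This mixture holds three known, purified proteins, so there is no such crowd to remove.

1. Match the DNA loading of the two bead types, so that differences in recovery reflect sequence.
2. Dilute the mixture in gel-shift buffer with titrated poly(dI-dC). Start low, because pure proteins need little competitor.
3. Save some input as a reference, and divide the rest equally between wild-type and mutant beads.
4. Incubate once, for about an hour in the cold. A second round would only cost time and protein.
5. Wash and elute identically, so that the samples remain comparable.
6. Run input and eluates on a stained SDS gel, where size identifies each protein.
7. Compare band intensities. Clear enrichment on wild-type beads indicates sequence-dependent retention, directly or through a partner, even if a faint band appears in the mutant lane.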